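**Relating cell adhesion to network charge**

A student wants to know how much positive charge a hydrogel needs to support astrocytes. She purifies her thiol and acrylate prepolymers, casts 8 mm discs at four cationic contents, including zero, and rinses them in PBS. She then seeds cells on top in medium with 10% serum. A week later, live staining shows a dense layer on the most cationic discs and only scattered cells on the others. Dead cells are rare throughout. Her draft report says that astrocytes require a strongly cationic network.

Her data establish a charge effect only for the gels as prepared. Even clean prepolymers can give a cured gel that suppresses colonization, probably because unbound polymer or solvent survives the rinse. Strong charge can mask this suppression, so neutral and weakly charged gels suffer most. Even a tenfold gap may disappear once the finished gels are purified. The scarcity of dead cells is no reassurance, since unattached cells wash away.

The decisive test is to compare rinsed gels with dialyzed ones.

1. Assign discs of every formulation, including the neutral one, to rinsing alone, ethanol without dialysis, or dialysis followed by ethanol. Stagger casting so that all are seeded together.
2. Dialyze the cured discs for several days in a large excess of water, changed daily. Do not assume that one night is enough.
3. Give both ethanol groups one hour in 70% ethanol. The undialyzed group shows whether disinfection itself helps.
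4. Wash every disc three times in sterile PBS and equilibrate it in medium for one hour at 37°C.
5. Seed alongside tissue culture plastic. Count attached cells after a few hours, then measure live density, spread area and circularity (4π × area/perimeter²) on days 3 and 7.
6. Divide cationic density by neutral density within each treatment. Test the charge-by-purification interaction by two-way ANOVA on biological replicates.

If the ratio approaches one because the neutral gels improve, the cells do not require a cationic network. Inspect shape as well, because cells on weakly charged gels may remain rounded after their numbers recover. Lengthen dialysis until neutral counts plateau, and remeasure stiffness and swelling in PBS, as ester crosslinks can hydrolyze.

The evidence for this effect is narrow, and no responsible substance has been identified. Astrocytes may still need adhesive motifs, which is why the student must run the comparison herself. The procedure is unsuitable for gels containing encapsulated cells.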